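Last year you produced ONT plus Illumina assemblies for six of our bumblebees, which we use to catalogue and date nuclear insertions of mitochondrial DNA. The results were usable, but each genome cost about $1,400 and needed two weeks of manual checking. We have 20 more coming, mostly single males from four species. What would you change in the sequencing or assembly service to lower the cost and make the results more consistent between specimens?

I'd move to PacBio HiFi alone, at about 30x per male, and drop the Illumina. Males are haploid and the genomes are mostly 250 to 400 Mb, so six to eight barcoded bees should fit on a Revio cell. That could roughly halve your cost, subject to quotes.

Use flash-frozen thorax, one extraction protocol and 15 kb libraries. Assemble with a fixed hifiasm pipeline with purging off, and recover mitogenomes with MitoHiFi. Skipping short-read polishing also lowers the risk of mitochondrial reads overwriting NUMTs and making them look too young.

Automate a check that reads span each insertion and both flanks, and that their consensus matches the assembled insertion, then inspect only the failures. Run it on the first six genomes too before pooling ages. Screen for diploid males with k-mers.

If ONT is cheaper locally, R10.4.1 with super-accuracy basecalling is a good alternative. Either way, pilot two bees, including one previously sequenced if tissue remains.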